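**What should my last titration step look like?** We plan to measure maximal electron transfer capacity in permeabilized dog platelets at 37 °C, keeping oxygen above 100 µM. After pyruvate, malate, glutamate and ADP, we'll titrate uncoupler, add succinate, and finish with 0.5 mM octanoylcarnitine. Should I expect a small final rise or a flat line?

**Best answer:** Late in a run people usually worry about oxygen, but yours stays well above limiting levels.

Both of your predictions assume that adding something useful can't slow a system down. When ingredients accumulate in one vessel, though, the last reading includes any harm they do, and may not be the highest.

So allow for a fall. In permeabilized human platelets and blood mononuclear cells, 0.5 mM octanoylcarnitine can lower uncoupled oxygen flux. The evidence is thin and the cause unknown, so for dogs this is only a suspicion. If it holds, your last step will understate capacity.

In a pilot, inject octanoylcarnitine at the uncoupled plateau in one chamber and vehicle in another, reading just before and after. A drop beyond the vehicle's would indicate inhibition. Meanwhile, measure capacity on pyruvate, malate, glutamate and succinate alone, retitrating the uncoupler after succinate. If you also want fatty acid oxidation, give it a parallel, ADP-stimulated chamber.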